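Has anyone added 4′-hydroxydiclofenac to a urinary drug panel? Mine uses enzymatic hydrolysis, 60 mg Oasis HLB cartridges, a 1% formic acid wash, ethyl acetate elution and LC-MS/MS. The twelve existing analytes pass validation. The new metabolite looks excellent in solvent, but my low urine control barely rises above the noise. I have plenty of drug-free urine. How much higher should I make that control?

Leave the control alone for now, because raising it will not make patient samples any easier to measure. Your metabolite is a phenolic acid, and some of those recover at only around 10% from HLB with an acid wash and ethyl acetate, even when everything else passes. Support for that pattern is narrow, so verify it for your compound.

Run HLB beside a different polymer, such as Bond Elut Plexa. For each, prepare blanks, triplicate urines spiked before extraction (A) and triplicate extracts spiked afterwards (B). Also inject an equivalent solvent standard (C). From the peak areas, A/B is fractional recovery and B/C is the matrix factor, which reveals ion suppression.

If A/B is low, analyze the flow-through and wash for breakthrough, and elute again with methanol to find anything still bound. Adopt a better sorbent or eluent, checking all thirteen analytes, because polar neutrals that do well on HLB can largely disappear on Plexa.

Finally, measure B/C in dilute and concentrated urines, set the control using recovery times matrix factor, and confirm its precision.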